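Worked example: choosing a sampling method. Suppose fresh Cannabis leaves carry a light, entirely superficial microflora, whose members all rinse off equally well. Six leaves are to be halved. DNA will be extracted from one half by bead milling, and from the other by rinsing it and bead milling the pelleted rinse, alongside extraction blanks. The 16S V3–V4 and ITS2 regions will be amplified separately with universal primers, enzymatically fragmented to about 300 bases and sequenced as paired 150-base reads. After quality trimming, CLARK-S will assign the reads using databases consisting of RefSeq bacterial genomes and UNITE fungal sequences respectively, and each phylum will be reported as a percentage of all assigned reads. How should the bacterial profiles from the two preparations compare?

Because the microbes are superficial and rinse off equally well, both preparations should contain the same bacteria in similar proportions. Milling the leaf, however, also releases DNA from its chloroplasts and mitochondria, whose small-subunit rRNA genes amplify with universal V3–V4 primers. Each mesophyll cell carries roughly hundreds to thousands of plastid genomes, so these templates will greatly outnumber a light microflora. Extraction blanks contain no leaf and cannot reveal this.

Confusion between bacterial and fungal reads is a much smaller concern, since the markers are amplified separately, are very different in sequence and are searched against separate databases. The important misassignment arises because the bacterial database has no plant organelle entries. Some organelle reads will remain unassigned, but many will match their bacterial relatives, Cyanobacteria for plastids and Proteobacteria for mitochondria, and enter the denominator.

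The profiles should therefore differ sharply. The milled halves will probably appear dominated by Cyanobacteria, with the genuine phyla compressed, while the rinses will lie much closer to the true community. That difference would reflect host DNA and would not indicate endophytes or poor rinsing. Rinsing is the better method here. Removing reads that match Cannabis organelle genomes should bring the profiles together if enough bacterial reads remain, and organelle-blocking PNA clamps would help if whole leaves must be used.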